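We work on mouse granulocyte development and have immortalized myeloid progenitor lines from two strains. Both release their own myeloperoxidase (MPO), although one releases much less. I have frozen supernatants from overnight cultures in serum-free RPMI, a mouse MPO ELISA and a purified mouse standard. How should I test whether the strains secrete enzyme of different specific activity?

You will need fresh supernatants. Cells and illuminated medium produce hydrogen peroxide, which disables secreted MPO for good without hiding it from an ELISA. Your weaker secretor probably suffers more, so unequal damage could pass for a strain difference.

1. Grow both lines away from light in complete medium with catalase, changing it daily. This protection matters most. Test doses around 0.5 µM and adopt one beyond which neither line's specific activity improves. Keep catalase-free flasks too, since rescue is documented in only a few lines.
2. Supplement harvests with 50 nM catalase and 1 mM PMSF, clear the debris, and store at −80°C.
3. Capture MPO on plates coated with 2 µg/mL polyclonal antibody that recognizes the mouse protein. Wash out catalase and serum, which both interfere, and develop with TMB for 30–45 minutes.
4. Measure antigen in other wells, calibrate both assays with your mouse standard, and calculate 100 × active MPO / total MPO.

A gap that catalase closes reflects peroxide exposure. One that survives saturating catalase suggests that the enzymes differ.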